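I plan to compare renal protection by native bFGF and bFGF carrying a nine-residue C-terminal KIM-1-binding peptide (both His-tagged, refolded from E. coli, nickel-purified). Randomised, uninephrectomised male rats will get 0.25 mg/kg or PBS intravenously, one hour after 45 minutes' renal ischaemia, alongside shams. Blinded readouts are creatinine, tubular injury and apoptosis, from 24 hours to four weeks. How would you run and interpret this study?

bFGF promotes tubular survival and repair but clears quickly from blood. KIM-1 rises on injured proximal tubules over hours, so the peptide is meant to retain the factor there. Could it also change intrinsic potency? That is unlikely to a degree that matters, because bFGF binds its receptor and heparin through its folded core and generally tolerates short terminal additions. The routine fibroblast dose-response assay for refolded batches will confirm that you are giving comparable activity.

I would run your four groups with roughly eight to ten rats each per terminal time point, at 24 hours, 72 hours and four weeks. Hold body temperature at 37°C during clamping and balance treatments across surgery days. Follow creatinine serially, score injury and TUNEL early, and assess fibrosis late. Measure renal His-tagged protein in a satellite group at 6 and 24 hours.

Make early creatinine, fusion versus native, the primary comparison. Beating PBS shows protection. Beating native bFGF, with less injury and greater renal retention, supports a benefit from targeting.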